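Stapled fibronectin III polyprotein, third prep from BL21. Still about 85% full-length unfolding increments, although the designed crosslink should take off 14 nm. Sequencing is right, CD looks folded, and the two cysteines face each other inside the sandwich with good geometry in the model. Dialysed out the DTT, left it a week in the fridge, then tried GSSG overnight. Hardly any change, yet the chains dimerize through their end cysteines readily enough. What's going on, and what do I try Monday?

Most likely the domains fold in the reducing cytoplasm and bury the cysteines before they can oxidize. GSSG can't reach them, while the exposed end cysteines react normally. Buried pairs can resist peroxide alone too, so on Monday I'd try peroxide with copper as a catalyst. These conditions suit titin Ig domains and may need adjusting for yours.

1. Check a desalted aliquot by Ellman's with and without 6 M guanidine. About two extra thiols per domain on denaturation confirms buried, reduced cysteines.
2. Incubate aliquots free of EDTA and reductant with 1 mM CuCl₂ and 0.3% hydrogen peroxide overnight, comparing 4 °C with room temperature.
3. Add 20 mM TCEP for 30 to 60 minutes on ice. This should free the end cysteines while sparing buried staples.
4. Run size exclusion into buffer with 1 mM EDTA and pull. Choose the condition giving the most increments shortened by 14 nm. Check intact mass and aggregation, since the treatment can overoxidize methionines and your end cysteines.

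In parallel, oxidize with the domains opened up. Incubate aliquots at about 0.1 mg/mL in 0, 2, 4 and 6 M guanidine, in Tris pH 8.5 with 1 mM GSSG and 0.2 mM GSH, overnight at room temperature. Partial destabilization may work best, because full unfolding allows mispairing between domains. Dialyse out the guanidine with the redox pair still present, then continue from step 3.

If Ellman's finds no buried thiols, check intact mass for adducts or overoxidation. For the next prep, use SHuffle, CyDisCo or periplasmic export so oxidation can accompany folding. If a single-domain version still won't close, move the pair.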